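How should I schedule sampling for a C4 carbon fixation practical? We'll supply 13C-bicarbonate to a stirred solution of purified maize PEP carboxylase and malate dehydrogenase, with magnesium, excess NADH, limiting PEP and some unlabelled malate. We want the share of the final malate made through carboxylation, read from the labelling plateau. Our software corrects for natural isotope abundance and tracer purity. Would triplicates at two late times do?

Most people would first ask about naturally occurring 13C, but your software already handles that.

The more interesting issue is that you attribute all accumulated label to one pathway, which overcounts whenever another feeds the same total. In intact C4 leaves, non-photosynthetic malate probably labels slowly, so the plateau is just an upper bound on the cycle pool. Leaf results are mixed, and there you would check it by regressing percent unlabelled malate on percent unlabelled aspartate over the first 20 s and taking 100 minus the intercept.

That problem needs a second pool or route to collect label. Your tube has one mixed compartment and purified enzymes, so label can enter malate only through the carboxylation you want to measure. Using CO2-free buffer and a capped tube to keep the tracer undiluted, go ahead with triplicates at two times after the PEP is used up, and take 100 minus the corrected unlabelled percentage.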